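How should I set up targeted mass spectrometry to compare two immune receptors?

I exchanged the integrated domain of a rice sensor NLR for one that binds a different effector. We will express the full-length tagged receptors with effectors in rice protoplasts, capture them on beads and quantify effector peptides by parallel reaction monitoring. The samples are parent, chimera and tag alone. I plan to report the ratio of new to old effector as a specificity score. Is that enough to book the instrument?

Add a receptor lacking the integrated domain to your first run, and take your specificity score from an activation assay. The spectrometer measures what was on the beads, regardless of which part of the bait held it. Your chimera shares most of its length with the parent, so the old effector may copurify through that shared portion while ignoring the new domain and triggering nothing. Subtracting the tag-only signal will not remove this, and your ratio could make a clean switch look partial.

1. Delete the domain and join whatever flanks it, keeping the same tag and promoter.
2. Use pilot input blots to adjust plasmid amounts until the effectors accumulate similarly.
3. Process parent, chimera, deletion and tag alone with each effector in the same batch. For the receptor samples, divide effector signal by the signal from peptides common to all three baits. Compare each effector across baits.
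4. Add a stable control prey that you know does not bind the new domain in vitro.
5. Test both effectors against that purified domain by calorimetry or analytical gel filtration.
6. In separate transfections, measure cell death with the helper NLR, for example through loss of a luciferase viability signal. Include effector-free and helper-free controls, using cells that lack the native pair. Try a different helper allele if the chimera is autoactive.

Call the switch successful if the new effector activates the chimera and the old one does not. Old-effector peptides that also appear with the deletion, without domain binding or death, indicate unproductive association elsewhere. New-effector peptides gained with the swap, backed by binding and death, support your design.

The evidence for residual association is qualitative and limited to two rice receptors, so there is no standard amount to subtract. Your deletion sample will show whether it occurs with yours.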